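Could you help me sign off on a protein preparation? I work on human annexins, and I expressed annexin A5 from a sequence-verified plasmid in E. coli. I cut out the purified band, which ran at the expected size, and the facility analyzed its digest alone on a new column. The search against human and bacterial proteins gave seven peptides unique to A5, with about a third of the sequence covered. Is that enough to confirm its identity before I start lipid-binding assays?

The standard test is two unique peptides, and its weakness is that it can overcall one member of a large family. In human tissue containing many annexins, a sample lacking one might still yield several peptides assigned to it, perhaps from relatives or earlier injections. For such samples, I would compare exclusive-peptide coverage and abundance across runs before trusting a faint, patchy result.

Your protein, however, came from E. coli, which has no annexins of its own. The plasmid supplies the only family member in the preparation, and the column had seen no other sample. You can use the standard test.

Check that the search included common contaminants and was filtered to a 1% false discovery rate. Inspect the best few spectra, and make sure that no bacterial protein dominates the band. Then record it as annexin A5 and begin your assays. Partial coverage is ordinary for a gel digest, so you do not need a panel of negatives. If your assays depend on intact ends, measure the intact mass too.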